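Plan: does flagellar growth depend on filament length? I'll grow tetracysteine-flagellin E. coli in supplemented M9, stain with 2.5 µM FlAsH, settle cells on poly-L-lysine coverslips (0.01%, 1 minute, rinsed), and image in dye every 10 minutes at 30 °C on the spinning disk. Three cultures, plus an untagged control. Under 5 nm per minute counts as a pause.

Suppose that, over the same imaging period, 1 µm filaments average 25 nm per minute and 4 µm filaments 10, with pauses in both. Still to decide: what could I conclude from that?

The first thing I wonder about is the poly-L-lysine. It can disturb the membrane potential that powers flagellin export, and a stuck filament might be obstructed. But a one-minute, rinsed coating at 0.01% is mild, and both length classes share the surface, dye and illumination over the same period, so general stress or gradual decline should affect both. To create this result, adhesion would have to cut growth by 60% specifically in long filaments. They do offer more contact area, but subunits travel inside the filament and assemble at its tip, so sticking along the shaft shouldn't block delivery. An occasional obstructed tip is plausible, but I doubt it explains the whole trend.

Next I check whether the changes are measurable. The two rates correspond to 250 and 100 nm per frame. Those are at or below optical resolution, but a tip's position can be estimated more finely than that, and over an hour the gains would be about 1.5 and 0.6 µm. For filaments that stay in focus, the difference is well beyond likely error.

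The pause threshold is tighter, at 50 nm per frame. If length errors are roughly 50 nm, a filament steadily adding 100 nm will sometimes score as paused, more often than one adding 250 nm. I would therefore trust plateaus lasting several frames and followed by renewed growth more than isolated low readings.

I would conclude that elongation depends on length under these conditions, with 4 µm filaments growing at about 40% of the rate of 1 µm filaments. Sustained plateaus would also show that growth is intermittent at both lengths. The slowdown fits increasingly slow subunit transport through a longer channel, although these measurements alone don't prove that mechanism, separate length from filament age, or identify what causes the pauses.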